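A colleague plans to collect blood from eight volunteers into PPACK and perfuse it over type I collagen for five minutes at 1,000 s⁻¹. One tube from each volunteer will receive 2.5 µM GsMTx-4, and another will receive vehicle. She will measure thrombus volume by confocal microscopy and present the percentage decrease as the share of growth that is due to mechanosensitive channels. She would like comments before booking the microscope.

That percentage would assign everything the peptide does to mechanosensitive channels, and it may give them too much credit. At her dose, GsMTx-4 also reduces calcium responses through the ATP-gated channel P2X1 by about 40% in washed human platelets. P2X1 matters in her assay, where its antagonist NF449 lowers thrombus volume by around a third. Two tubes cannot show how much of the peptide's effect is independent of it.

The essential change is to prepare four tubes per volunteer: vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and both drugs. She should match solvent and incubation time, and vary the running order. This design works with her anticoagulant, surface and shear rate.

She can check her NF449 beforehand in washed platelets with external calcium and 0.32 U/mL apyrase, which keeps P2X1 from desensitising. It should abolish the calcium response to 10 µM α,β-methylene ATP. For both drugs, the extent of P2X1 block in whole blood is extrapolated from washed cells.

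For each volunteer, she should then calculate two reductions. Vehicle volume minus GsMTx-4 volume, divided by vehicle volume, gives the total effect. NF449 volume minus combination volume, divided by NF449 volume, gives the action beyond P2X1. Both denominators belong in the report, because the second comparison starts with less thrombus to inhibit.

She can expect substantial inhibition to remain with NF449 present, which supports a main target other than P2X1. She should not subtract one reduction from the other and call the remainder off-target action. Direct P2X1 inhibition might inflate the first figure. Alternatively, although this has not been tested, mechanosensitive channels might promote the ATP release that activates P2X1, so that the second figure misses part of their role. Neither is known to be the more accurate.

I recommend that she double the booking, run all four tubes, and present both reductions.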